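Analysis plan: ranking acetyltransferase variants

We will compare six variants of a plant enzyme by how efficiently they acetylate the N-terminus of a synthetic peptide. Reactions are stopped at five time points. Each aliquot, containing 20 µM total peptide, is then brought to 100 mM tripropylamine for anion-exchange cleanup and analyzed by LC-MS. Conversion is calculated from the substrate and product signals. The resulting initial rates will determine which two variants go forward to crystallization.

Before fitting rates, we will establish whether cleanup alters the remaining substrate. Tripropylamine, however fresh, can contain propionaldehyde, which adds 40.031 Da to free N-termini. The acetylated product is protected, so dividing product by product plus unmodified substrate could inflate conversion.

A rough, indirect aldehyde estimate of 0.05–0.07% implies 50–70 µM, exceeding our peptide concentration. This signals risk without predicting yield, which is unmeasured at millimolar amine levels and may be small.

We will therefore mix 8 mM n-propylamine into the 100 mM base and let it stand for 20 minutes at room temperature before it meets any peptide. Enzyme-free substrate will be processed without base, with untreated base and with pretreated base. Any adduct should be confined to the untreated sample. Substrate spiked with propionaldehyde will show that we can detect it.

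Searches will allow both +40.031 and acetylation, +42.011, at the N-terminus. Assignments will require the correct monoisotopic mass, shifted b ions and unshifted y ions. Affected samples will be reprocessed from retained aliquots before we rank the variants.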